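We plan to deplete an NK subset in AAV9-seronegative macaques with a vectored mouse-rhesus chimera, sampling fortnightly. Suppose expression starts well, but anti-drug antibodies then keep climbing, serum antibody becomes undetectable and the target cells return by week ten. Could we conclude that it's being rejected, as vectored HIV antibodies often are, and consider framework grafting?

Most people would first blame existing capsid immunity, but your animals are seronegative.

Your comparison does reach across antibody classes, which misleads when one class's record substitutes for measurements on another. HIV antibodies, probably because of their heavy mutation, can make mouse chimeras seem doomed when these can work for months. Even a small, passing anti-drug response is compatible with lasting depletion.

You, however, would have measured the failure in your own construct. Rising anti-drug antibodies, collapsing serum levels and returning cells together are the signs that justify intervention. Read that result as immune rejection. Go ahead with grafting onto rhesus frameworks, confirming binding as usual, or consider immunosuppression if your readouts allow it.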